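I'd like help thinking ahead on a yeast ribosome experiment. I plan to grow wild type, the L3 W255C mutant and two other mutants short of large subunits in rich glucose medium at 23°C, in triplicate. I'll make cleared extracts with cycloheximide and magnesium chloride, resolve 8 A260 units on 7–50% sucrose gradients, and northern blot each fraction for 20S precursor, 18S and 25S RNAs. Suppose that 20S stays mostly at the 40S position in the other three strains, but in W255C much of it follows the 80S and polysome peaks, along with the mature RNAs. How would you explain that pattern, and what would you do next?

The pattern places 20S in heavy particles, so the first question is whether handling put it there. Magnesium stabilizes subunit joining and, in excess, can promote aggregation. However, clearing removes large aggregates, and the remainder should smear or pellet instead of following discrete ribosomal peaks. Aggregation would also have to be specific to W255C despite identical buffers, making it unlikely.

Cycloheximide holds elongating ribosomes on mRNA and can let initiation add some more, but it does not make precursors competent to join. Cool growth and sucrose are shared by all strains, while the other two mutants show that a shortage of 60S subunits is insufficient. The 80S signal alone could represent mRNA-free maturation complexes, but these would not explain the polysome signal.

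The likeliest explanation is therefore that W255C large subunits join pre-40S particles but poorly stimulate the final Nob1 cleavage of 20S to 18S, allowing immature subunits to enter translation. The next step is polysome run-off, using brief glucose withdrawal without cycloheximide. If 20S leaves the heavy fractions as polysomes collapse, that supports active translation. EDTA should return it to the small-subunit region, and a cleavage assay on purified Nob1 particles would then test the maturation defect directly.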